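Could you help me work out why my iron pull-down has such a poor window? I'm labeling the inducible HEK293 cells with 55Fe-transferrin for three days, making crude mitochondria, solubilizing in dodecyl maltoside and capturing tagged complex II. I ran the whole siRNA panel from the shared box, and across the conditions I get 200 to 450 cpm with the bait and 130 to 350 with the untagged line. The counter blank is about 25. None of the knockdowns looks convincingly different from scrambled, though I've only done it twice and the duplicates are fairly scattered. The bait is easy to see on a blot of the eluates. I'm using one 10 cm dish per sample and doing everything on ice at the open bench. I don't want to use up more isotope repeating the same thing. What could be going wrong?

My best bet is nonspecific iron carryover on top of too little material. Your untagged samples are well above the counter blank, leaving only about 100 specific cpm, so scatter could easily hide a knockdown. Pause the panel and work through these in order.

1. Ferritin and other iron in crude mitochondria may be sticking to the beads. Clear the lysate at 20,000 g or more, preclear on plain resin, and wash five times with 150 to 300 mM NaCl and 0.05% dodecyl maltoside. Change tubes at the last wash and elute competitively if your tag allows.
2. One dish may give too little labeled complex. Pool three to five without increasing the bead volume, and check how much unlabeled iron your serum and transferrin preparation contribute.
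3. The bait may be largely unassembled, since a strong band doesn't show that it carries clusters. Blot for SDHA and SDHB, which holds all three. If assembly is poor, reduce induction, and make sure expression overlaps with labeling.
4. Any siRNAs against core assembly factors such as ISCU or NFS1 can load mitochondria with iron, which may raise background and mask cluster loss. This varies between labs and may not affect complex II, so check whether they gave your highest untagged counts.
5. Clusters may be lost during handling, though those in intact complex II are fairly robust. Work quickly with degassed buffers before considering a glovebox.

To separate these cheaply, first blot leftover or unlabeled eluates for SDHA, SDHB and ferritin. Then label only tagged and untagged cells, and split each lysate between your current and the more stringent procedure. Count the input, last wash, eluate and beads for ten minutes each. Falling untagged counts implicate carryover, whereas clean controls with a weak bait signal point to input, labeling or assembly.

I'd want about fivefold over untagged before returning to siRNA, starting with scrambled and one verified SDHB knockdown in triplicate, with the tag on another subunit. Normalize to input protein, blot for recovered bait, and confirm that lysate 55Fe per milligram stays similar. If the window stays poor, separate the eluate on a native gel and count the complex II band, or use SDH activity and SDHB levels as indirect, isotope-free readouts.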